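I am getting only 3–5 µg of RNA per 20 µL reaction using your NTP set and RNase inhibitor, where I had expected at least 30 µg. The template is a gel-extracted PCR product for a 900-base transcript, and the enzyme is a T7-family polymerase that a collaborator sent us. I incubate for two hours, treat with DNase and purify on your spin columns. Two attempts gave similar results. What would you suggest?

The likeliest cause is the collaborator's polymerase, which may be dilute, partly inactive or mismatched to your promoter. T7-family enzymes often recognize different promoters, so ask which promoter, buffer and temperature they use, and how much enzyme. Then try two to four times more, keeping it within 10% of the reaction volume to limit glycerol.

Next, check the nucleotide concentration. At 0.5 mM each, as in many labeling protocols, 20 µL can produce only about 13 µg even in theory. For 30 µg or more, use 4 mM each NTP with 20 to 25 mM magnesium chloride, 40 mM Tris pH 8, 2 mM spermidine and 10 mM fresh DTT. Raise magnesium and NTPs together, because NTPs bind it. Assemble at room temperature so that spermidine doesn't precipitate the DNA, and incubate for four hours, with pyrophosphatase if you have it.

The template is the third suspect, since gel extraction can leave guanidine and ethanol behind, and UV exposure damages DNA. If the PCR gives one band, purify it directly and use 0.5 µg per reaction. Include at least five or six bases upstream of the promoter.

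To distinguish these in one afternoon, test the collaborator's enzyme and commercial T7 on both your template and a known good control, matching promoters to enzymes. Low yield only with their enzyme implicates the polymerase, low yield only with your template implicates the DNA, and low yield throughout points to the mix or cleanup.

Save 1 µL of each reaction before purification and run it on a denaturing gel beside an equivalent fraction of the eluate. A strong band that weakens after cleanup means column loss, so check the binding capacity (some small RNA columns hold only about 10 µg) and elute twice. A smear suggests RNase, which calls for fresh template and water.

If their enzyme remains weak and its pH optimum is unknown, try 40 mM MES pH 6.5 in place of Tris, since some T7 relatives prefer mild acidity, and check that the product is full length. Otherwise, pool several reactions, or switch to commercial T7 with a T7 promoter, which should comfortably reach 30 µg.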